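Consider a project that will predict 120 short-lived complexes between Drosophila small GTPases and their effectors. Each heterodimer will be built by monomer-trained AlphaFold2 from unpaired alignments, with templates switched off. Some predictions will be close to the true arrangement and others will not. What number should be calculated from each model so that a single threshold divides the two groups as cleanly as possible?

Each prediction consists of two folds and their relative placement. Failures mostly get the folds right and the placement wrong, so average pLDDT barely distinguishes them. We need a score for the contact.

Write the energy as E(A) + E(B) + E(A,B), where the last term sums interactions between the chains. Keeping only that term gives the cross-interface binding energy. Raw coordinates can contain small clashes, so first apply FastRelax, including input side chains, extra rotamers, hydrogen optimisation and His/Asn/Gln flips. To preserve the pose being judged, constrain backbone and side chains to their starting coordinates without ramping. Then obtain the term from InterfaceAnalyzer with REF15.

This score divides near-native from incorrect models better than pTM or interface pLDDT, which are about level. The algebra doesn't explain that lead, whose cause is unsettled, and results vary among labs. Check it on 20–30 comparable solved complexes by comparing CAPRI-based ROC AUCs with those for both confidence scores and interface area. Try −16 Rosetta units as the threshold there, and keep the most negative models unless a simpler score plainly does as well.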